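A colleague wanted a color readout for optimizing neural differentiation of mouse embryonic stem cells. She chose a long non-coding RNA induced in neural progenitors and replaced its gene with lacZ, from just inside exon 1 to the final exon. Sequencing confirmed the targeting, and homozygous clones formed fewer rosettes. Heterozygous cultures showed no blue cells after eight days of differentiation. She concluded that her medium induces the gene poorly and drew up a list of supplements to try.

The replacement begins inside exon 1 and removes the first intron, and nobody has shown that this allele can report. Correct targeting and fewer rosettes do not establish that. In mice, a near-complete Hotair replacement keeps the promoter and causes the knockout phenotype, yet it takes the exon 2 design to reveal the expression pattern. Lost regulatory or splicing elements are a possible, untested explanation. With only one locus as precedent, her cells need a direct check.

Before changing the medium, she should stain heterozygous and wild-type cultures beside cells known to express lacZ, and measure the endogenous RNA in wild-type cultures on the same day. If the RNA is absent, other time points or supplements are worth trying. If it is present and the positive control stains, blank heterozygotes point to the allele. She should then measure the RNA directly, or insert lacZ from exon 2 with its own start codon and Kozak consensus and validate that line. The existing deletion remains her surer null for studying rosettes.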